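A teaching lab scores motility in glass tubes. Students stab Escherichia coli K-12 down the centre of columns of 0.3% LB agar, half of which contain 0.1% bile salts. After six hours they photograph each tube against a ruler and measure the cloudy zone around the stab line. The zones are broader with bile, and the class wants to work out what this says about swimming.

Zone width depends on swimming, growth and gel resistance. A width ratio therefore isolates motility only if growth and resistance match. Even 0.1% bile salts can soften 0.3% agar, so unchanged swimmers could travel farther. Evidence for softening is only qualitative, so check by comparing bead sinking in sterile tubes.

To make resistance equal, grow cells with and without bile, wash gently, stab immediately into identical bile-free agar and measure early. Removing bile also lets any response fade, so equal zones are inconclusive. Rely most on swimming speeds filmed in broth with and without bile.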